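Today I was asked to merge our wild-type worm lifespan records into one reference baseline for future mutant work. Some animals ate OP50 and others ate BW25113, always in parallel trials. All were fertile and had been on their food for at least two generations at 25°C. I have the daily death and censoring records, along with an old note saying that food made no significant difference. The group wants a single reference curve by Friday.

Merging assumes that the foods are interchangeable, so I need to know what supports that note. If it was a logrank test, I can't rely on it. At this temperature, diet mainly shifts deaths in roughly the first ten adult days, and later convergence can hide a mean difference of a couple of days. Neither that p-value nor one hazard ratio gives me an upper limit.

I'll run the generalized Wilcoxon test, which emphasizes early deaths, using `survdiff(Surv(day, dead) ~ food + strata(trial), data = archive, rho = 1)`, and show `rho = 0` too. Since I'm adding it afterward, I must label it post hoc and prespecify it for a fresh trial.

The merging decision needs the difference in Kaplan-Meier means and its confidence interval. I'll also tabulate ages at 75% mortality and plot −ln(1 − deaths/number at risk) by day on a log axis, looking for a recurring early gap.

Unless the curves agree and the interval excludes differences we would care about in a mutant, I'll deliver one baseline per food.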